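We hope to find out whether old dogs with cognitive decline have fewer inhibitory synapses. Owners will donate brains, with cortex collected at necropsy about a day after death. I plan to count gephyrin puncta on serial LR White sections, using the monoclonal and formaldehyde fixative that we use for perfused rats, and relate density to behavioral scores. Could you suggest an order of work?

First establish that the antibody sees synapses in these brains, because both species and tissue history are changing. A trusted clone can fail while synapses remain. The PSD-95 clone K28/43 labels surgical human cortex yet gives no specific signal in identically processed autopsy cortex, where some of its siblings work. Nobody knows why, and whether this extends to gephyrin or dogs needs checking on your material.

Put serial 70 nm sections from a cognitively normal dog beside your reliable rat sections. Stain both with your monoclonal, an independent gephyrin antibody and anti-synapsin. Look for puncta adjoining synapsin and continuing between sections, ignoring nuclei and the lipofuscin common in old brains.

If both gephyrin antibodies fail in the dog, review preservation, processing and species reactivity before interpreting low counts. If only yours fails, its siblings, including archived clones, are worth screening on the dog sections, though some families yield nothing. A good blot is no substitute. If the two agree at synapses in both tissues, keep your monoclonal and start counting.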